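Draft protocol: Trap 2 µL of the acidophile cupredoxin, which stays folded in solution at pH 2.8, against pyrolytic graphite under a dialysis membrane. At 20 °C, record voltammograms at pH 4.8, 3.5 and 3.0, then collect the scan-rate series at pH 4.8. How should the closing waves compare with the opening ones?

Comments: The sequence relies on a solution property surviving contact with a solid. Adsorption can strain a fold, and removing an added stress need not undo the damage.

For this cupredoxin on graphite, expect the wave almost to disappear at pH 3.5 and to stay lost at 4.8, taking the scan-rate series with it. Although the dissolved protein tolerates acid, the step can be one-way on an electrode, probably because the adsorbed protein changes structure. Revise as follows.

1. Run the scan-rate series first, at pH 4.8.
2. Find this surface's limit in small pH steps, using a fresh film for each.
3. Return each film to 4.8, and divide its final baseline-subtracted peak area by its initial area.
4. Compare with a control given identical swaps at constant pH.
5. Discard unrecovered films, and take no midpoint from a collapsed wave.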